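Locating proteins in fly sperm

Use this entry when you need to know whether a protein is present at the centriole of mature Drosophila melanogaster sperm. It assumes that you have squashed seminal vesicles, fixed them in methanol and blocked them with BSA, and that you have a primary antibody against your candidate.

1. Detect the primary with an alpaca VHH or chicken IgY conjugate, because most goat and donkey IgG secondaries stain this region unaided.
2. Run that conjugate alone on mature sperm under identical staining and imaging conditions, and require a blank nuclear base. Only a few alternatives have been tried, and younger cells can look clean with an unsuitable reagent.
3. If your primary is mammalian IgG, include matched nonimmune IgG, since the primary might stick too.
4. Verify positives with target-deficient sperm or a fluorescent fusion, because even the false signal overlaps centriole markers.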